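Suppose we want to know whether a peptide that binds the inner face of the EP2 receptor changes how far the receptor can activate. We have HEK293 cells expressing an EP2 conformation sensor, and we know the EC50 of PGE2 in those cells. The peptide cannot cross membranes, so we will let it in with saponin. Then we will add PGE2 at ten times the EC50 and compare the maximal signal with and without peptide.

But will that signal be maximal? Expect only about half the full response, because permeabilization lowers agonist potency at EP2, even in matched buffer. A peptide that merely shifted potency could then appear to change the maximum.

Results differ between labs, so test your dose before the peptide goes in. Take intact and permeabilized cells, with the same buffer, albumin and instrument. Give each ten times the intact-cell EC50, follow with a saturating dose, and divide the first response by the second. You can trust the comparison if intact cells reach about 90% or more and a further addition raises neither signal.

If the permeabilized cells also reach about 90%, keep your range. If they barely respond, look at the raw baselines, since more PGE2 cannot rescue an unresponsive sensor. If they respond but fall short, take a five- to tenfold higher EC50 as your first guess. Run a full curve from 0.3 to 1,000 times the intact-cell EC50, and test your peptide at a dose on that curve's plateau.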